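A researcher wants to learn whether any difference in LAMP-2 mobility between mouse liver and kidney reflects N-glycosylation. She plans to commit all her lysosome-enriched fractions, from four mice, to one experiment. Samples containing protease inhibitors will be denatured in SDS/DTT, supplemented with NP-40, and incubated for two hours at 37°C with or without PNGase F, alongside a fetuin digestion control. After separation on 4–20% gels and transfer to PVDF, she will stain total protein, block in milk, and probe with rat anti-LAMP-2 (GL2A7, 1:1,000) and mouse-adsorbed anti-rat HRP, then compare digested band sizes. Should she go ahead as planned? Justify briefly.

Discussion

The inference requires a visible LAMP-2 band after digestion. If liver and kidney bands differ when untreated but converge near the polypeptide mass, roughly 40–45 kDa, N-glycans explain the difference. A remaining gap would suggest something else, such as O-glycosylation or proteolysis. The task is to find anything that could prevent that comparison.

First consider digestion. LAMP-2 carries many more N-glycans than fetuin, so the control is an easier substrate. However, SDS and DTT expose the sites, NP-40 protects the enzyme from SDS, and mammalian N-glycans are generally susceptible. Two hours should suffice, and incomplete removal would show as a ladder or smear. Cathepsins are abundant in these fractions, but denaturation and inhibitors should control them, and the incubated mock samples would reveal gross degradation.

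Next consider interfering bands. Residual mouse IgG heavy chain runs near 50 kDa, close to the expected product, but the mouse-adsorbed secondary addresses that. PNGase F itself runs near 35 kDa and should appear only in the total protein stain. The gradient gel covers both forms of LAMP-2.

That leaves recognition. GL2A7 is a monoclonal against the luminal region of naturally glycosylated LAMP-2, and its routine use is to detect the mature protein. Nothing stated shows that it binds the reduced, stripped polypeptide. Digestion removes the glycans and converts each occupied asparagine to aspartate, either of which could weaken a single epitope. Fetuin could shift perfectly and the transfer look even while every digested lane stayed blank. The antibody may well work, but failure would leave no material for another attempt, only the hope of reprobing that membrane.

She should therefore not commit everything yet. She should first run a small aliquot from each tissue, with and without enzyme, through the exact protocol. If a clear lower band appears, she can proceed unchanged with good confidence. If the signal vanishes, she should switch to an antibody against an unglycosylated LAMP-2 sequence shared by its isoforms.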